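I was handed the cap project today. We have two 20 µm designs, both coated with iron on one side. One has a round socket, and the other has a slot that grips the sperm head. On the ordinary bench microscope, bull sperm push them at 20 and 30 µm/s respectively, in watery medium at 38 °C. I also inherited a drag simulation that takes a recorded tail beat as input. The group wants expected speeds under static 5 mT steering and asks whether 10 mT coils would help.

My starting estimates are 32 and 48 µm/s, because I should multiply field-free speeds by about 1.6. The tail responds to how the head is held. Restraining yaw, the side-to-side rotation, probably changes the waveform and increases distance per beat. The simulation prescribes the beat, so it would predict only a few percent of gain. I expect little extra speed from 10 mT.

The evidence for the factor is thin, and the waveform change is inferred, so I will calibrate.

1. I will film each design with the field off and at 5 mT, at about 500 frames per second for three seconds.
2. I will smooth positions over about 0.1 seconds to get average path speed, v. Guided tracks can be helical, so any travel times must use progress along the intended direction.
3. I will get beat frequency, f, from tail curvature. If the tail is too faint, I can subtract a moving average from the cap's orientation angle and find the spectral peak. That also gives yaw amplitude, which may fall only slightly even when speed rises substantially.
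4. I will compare f and v/f separately, with free cells as a reference. Cap drag should roughly halve v/f, and the field should restore much of that loss without changing f. Cavity shape should mainly affect f, with the gripped head giving the faster beat.
5. I will follow one swimmer while switching the field on and off, looking for a reversible speed change. I will also watch empty caps for drift to exclude magnetic pulling.

For now I will recommend the slotted cap at 5 mT and mark both speeds as provisional. If we change species, caps or field strength, or move to viscous fluid or narrow channels, I will measure again.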